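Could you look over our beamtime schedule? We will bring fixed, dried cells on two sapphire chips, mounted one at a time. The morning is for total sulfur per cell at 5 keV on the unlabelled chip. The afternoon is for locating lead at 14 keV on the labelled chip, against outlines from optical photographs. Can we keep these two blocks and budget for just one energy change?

Whenever one exposure precedes a measurement of position, I ask whether it could reshape the specimen, because the later image would then disagree with any earlier outline. A 5 keV scan can shrink even dried cells, plausibly through dose, leaving surface lead apparently inside. Not every lab sees this, but people who map one cell at both energies should put the high energy first and compare photographs for a change in size.

For the morning's work to distort the afternoon's, though, the same cells would have to receive both beams. Your labelled chip isn't even mounted during the 5 keV block, so its lead maps are its first X-ray exposure. Keep the schedule, register the maps to your photographs as usual, and budget for one energy change.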